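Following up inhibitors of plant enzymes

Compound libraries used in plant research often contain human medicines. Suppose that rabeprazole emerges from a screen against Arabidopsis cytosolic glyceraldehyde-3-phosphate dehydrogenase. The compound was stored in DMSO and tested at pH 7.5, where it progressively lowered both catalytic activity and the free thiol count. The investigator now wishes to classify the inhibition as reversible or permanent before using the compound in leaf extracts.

The classification depends on the compound's exposure to acid. Acid-activated drugs of this class form disulfides that dithiothreitol (DTT) cleaves. Unactivated drug can form adducts that withstand reduction, probably because cysteine attacks benzimidazole carbon 2. Borrowing the gastric mechanism can therefore predict recovery that never occurs.

To test recovery, supply 5 mM DTT to separate samples when about three quarters, one half and one fifth of the activity remains. Follow these beside an unreduced reaction. A curve that levels off indicates quenched inhibitor, whereas an upward turn demonstrates reversal. Where possible, include acid-activated compound at the same final pH.

Measure thiols before and after a 15-minute reduction, using centrifuged, desalted protein of freshly determined concentration. For Ellman's reagent in SDS and a 1 cm path, the count per subunit is ΔA412/(13,600 × molar subunit concentration). Persistent loss of both thiols and activity points to a resistant adduct, while recovery of both favours a disulfide.

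This chemistry has little direct structural support, and each new protein requires testing. Confirm it by denaturing reduction and tandem mass spectrometry.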